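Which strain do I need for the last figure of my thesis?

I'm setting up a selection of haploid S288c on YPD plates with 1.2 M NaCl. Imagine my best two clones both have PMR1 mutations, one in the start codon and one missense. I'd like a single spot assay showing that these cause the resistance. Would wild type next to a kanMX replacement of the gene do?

No. On those plates the PMR1 deletion is sensitive, whereas evolved start-loss and missense alleles are resistant. If the start-loss allele still makes some protein, or if deletion disturbs a neighbouring gene, that could account for the split. Edit each exact mutation into the ancestor's own PMR1, matching any marker in your control. Spot tenfold dilutions of ancestor, edits, evolved clones and deletion on YPD with and without 1.2 M NaCl. Skip lithium, which both mutant types resist. Call each allele sufficient if its edited strain grows like its evolved clone.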